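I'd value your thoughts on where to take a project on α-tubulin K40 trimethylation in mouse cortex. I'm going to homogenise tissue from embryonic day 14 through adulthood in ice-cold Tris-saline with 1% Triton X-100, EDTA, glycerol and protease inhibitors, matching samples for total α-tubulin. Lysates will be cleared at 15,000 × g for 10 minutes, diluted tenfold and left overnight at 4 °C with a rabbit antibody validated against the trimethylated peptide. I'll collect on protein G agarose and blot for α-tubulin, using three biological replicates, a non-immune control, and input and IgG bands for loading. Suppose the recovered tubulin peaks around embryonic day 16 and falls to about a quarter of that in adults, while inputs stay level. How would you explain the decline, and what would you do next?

The natural reading is that the trimethylated share of soluble α-tubulin peaks around the time of intense neurogenesis and neuronal migration, then falls as the cortex matures.

Could adult binding proteins instead be hiding K40 in a native lysate? They would have to cover about three quarters of otherwise accessible sites throughout the incubation. K40 faces the microtubule lumen, away from the surface used by most associated proteins. Cold extraction also disassembles most microtubules into dimers, exposing that loop, and tenfold dilution overnight favours dissociation of remaining partners. Masking is therefore an unlikely source of a fourfold drop.

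I would treat the decline as real. It could reflect reduced activity of the methyltransferase SETD2, replacement by unmethylated tubulin, or increasing acetylation, which competes for the same lysine. Next, measure SETD2 and acetyl-K40 across these ages, and stain sections to identify the cells carrying the mark. Then deplete Setd2 by in utero electroporation around embryonic day 14 and assess migration, using rescue with cytoplasm-restricted SETD2 to separate its tubulin role from its histone role.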